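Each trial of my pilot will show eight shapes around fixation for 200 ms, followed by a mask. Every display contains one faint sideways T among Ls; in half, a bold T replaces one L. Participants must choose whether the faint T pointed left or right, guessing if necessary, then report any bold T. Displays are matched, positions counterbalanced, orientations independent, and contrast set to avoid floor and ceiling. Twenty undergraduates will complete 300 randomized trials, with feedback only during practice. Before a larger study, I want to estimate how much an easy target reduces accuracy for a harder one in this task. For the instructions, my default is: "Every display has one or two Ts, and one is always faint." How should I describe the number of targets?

The quantity sought is the difference in faint-T orientation accuracy between displays with and without a bold T. The wording matters if it lets participants treat the bold T as evidence that there is nothing else to find.

"One or two Ts" alone would allow that inference, since a bold T might be the only target. Adding "one is always faint" removes it. The probability of a faint T is 100% in both conditions, and the compulsory left-or-right judgment reinforces this on every trial. There is also no "absent" response, so reluctance to report a second target cannot masquerade as lower accuracy.

The next possibility is that participants, knowing the faint T is always there, simply ignore the bold one. However, they must report it, so both remain relevant. A masked 200 ms exposure leaves essentially no time for a useful eye movement, and any cost is expected to reflect competition for attention or memory more than a decision to stop searching. That suits an estimate for this task. Reporting the faint T first limits forgetting, while independent orientations prevent the bold T from supplying the answer.

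The default does not disclose that bold Ts appear on half the trials. Because the order is randomized, though, any expectation about their frequency applies equally to both conditions before the display appears.

Finally, precision must be sufficient without wording designed to enlarge the effect. At about 75% accuracy and 150 trials per condition, each participant's difference has a standard error of √(2 × 0.75 × 0.25/150), or five percentage points. Across twenty participants, allowing a few points of true individual variation, the 95% interval should be roughly ±3 points, which is useful for planning a larger study.

The default is therefore accurate and fits the measurement. Use it as written: "Every display has one or two Ts, and one is always faint."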